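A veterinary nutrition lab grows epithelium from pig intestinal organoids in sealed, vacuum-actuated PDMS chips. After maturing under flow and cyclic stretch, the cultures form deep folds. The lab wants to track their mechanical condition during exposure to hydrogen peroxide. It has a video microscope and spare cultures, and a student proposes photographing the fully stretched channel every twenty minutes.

**1. What would those photographs miss?**

They would miss the tissue's damping. The extent of stretch depends on stiffness, nearly all of which belongs to the polymer. The return takes a characteristic time τ ≈ (η_chip + η_tissue)/(k_chip + k_tissue), where η is damping and k is stiffness. Even very soft tissue can therefore prolong it by tens of percent.

**2. How should the student measure this?**

She should verify that steady strain scales linearly with vacuum, hold about 10% stretch and release suddenly. Ten or more frames per second for at least five seconds is a sensible start. She then converts widths to strain and fits ε_rest + A·exp(−t/τ), omitting any immediate jump. After the last time point, she trypsinizes, confirms removal and measures again through the same air lines. Movement of τ toward this bare value suggests lost integrity, though it gives no Young's modulus.

**3. Can she assume it works for pig tissue?**

No, the evidence is limited and differs among labs. She should use the spares to establish that untreated τ is stable and exceeds stripped τ beyond replicate scatter, then compare peroxide responses with junction images.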